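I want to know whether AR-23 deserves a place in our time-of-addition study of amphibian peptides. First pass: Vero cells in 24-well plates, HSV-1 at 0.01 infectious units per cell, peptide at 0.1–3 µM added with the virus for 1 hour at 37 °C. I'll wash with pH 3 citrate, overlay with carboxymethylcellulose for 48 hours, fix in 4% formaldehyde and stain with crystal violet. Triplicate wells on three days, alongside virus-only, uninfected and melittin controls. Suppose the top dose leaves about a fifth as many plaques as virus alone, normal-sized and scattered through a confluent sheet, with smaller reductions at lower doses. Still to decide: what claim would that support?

My first thought is that AR-23 is a melittin-like, membrane-active peptide, so it could lower plaque numbers by harming the Vero cells. But to remove four-fifths of the plaques that way, it would have to kill or disable most of the cells that received virus. I would then expect a thin or patchy sheet, or small plaques if the cells stayed sick. Regrowth could conceal modest early losses, but hardly destruction on that scale. Normal-sized plaques scattered through a confluent sheet, after only an hour of exposure, make toxicity an unlikely explanation. A matched peptide-only viability measurement would put a number on the safety margin.

I also wonder about counting. With roughly 200,000 cells per well, 0.01 infectious units per cell is about 2,000 units, and that many plaques would probably merge by 48 hours. If the controls are countable, as the supposed result implies, this does no harm, and merging would tend to understate inhibition anyway. Still, I would check the inoculum beforehand and aim for roughly 50 to 100 plaques per well.

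Then I ask which step the peptide could have affected. It meets both virus and cells during attachment and entry, and the citrate wash inactivates virus that remains outside. Each plaque therefore marks a successful infection begun during that hour. Normal plaque size suggests that later spread is unaffected once the peptide is removed, though it says nothing about peptide added later.

I would claim that AR-23, present during inoculation, reduces HSV-1 plaque formation in Vero cells dose-dependently, by about 80% at 3 µM, without gross monolayer damage. That is consistent with action on the virion or an early step of infection, and it earns AR-23 its place. Virus pretreatment followed by dilution, cell pretreatment, attachment at 4 °C and post-entry addition can then locate the effect.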